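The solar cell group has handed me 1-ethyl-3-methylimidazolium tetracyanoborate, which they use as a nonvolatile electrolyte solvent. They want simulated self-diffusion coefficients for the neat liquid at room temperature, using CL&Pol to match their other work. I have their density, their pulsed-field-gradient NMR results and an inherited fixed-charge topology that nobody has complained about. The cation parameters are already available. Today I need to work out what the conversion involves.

A simulated diffusion coefficient comes from ions repeatedly escaping their neighbors, and I read it as one sixth of the long-time slope of mean squared displacement. With Drudes, partial charges also induce dipoles in those neighbors. An error that was harmless in my inherited model could therefore become serious.

Tetracyanoborate is vulnerable here. With standard CHELPG charges, the polarizable anions can gather together, leaving both ions some four to seven times too slow. Perhaps the outer potential says too little about the interior boron and carbons, but that is unconfirmed. Atomic dipole moment corrected Hirshfeld (ADCH) charges avoid the fit. Their advantage is known only for phosphonium salts at 298 K, so with imidazolium I should build both versions.

First, I'll optimize the anion and pass the wavefunction to Multiwfn. Its ADCH analysis evaluates q_A = Z_A − ∫w_A ρ dr, with w_A the atom's share of the overlapping free-atom densities, then adds zero-sum corrections reproducing each atomic dipole.

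Second, I'll average the corrected charges over equivalent sites and require q_B + 4q_C + 4q_N = −1, unscaled.

Third, I'll write them into the topology before polarizing it, and check that every core–Drude pair adds up to its assigned value.

Fourth, I'll apply Lennard-Jones well-depth scaling solely to cation–anion terms and inspect the pair file. Extending it to ions of the same sign risks low density and diffusion an order of magnitude too fast, or worse.

Fifth, I'll run a CHELPG twin that differs only in anion charges. For each, I'll overlay the anion–anion radial distribution function on the fixed-charge one, watching for growing close contacts, and compare density and diffusion with the group's measurements.

Slow motion with clustering will point me toward charges, while fast motion with low density will send me back to the pair file. Production waits until a version passes all these checks.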